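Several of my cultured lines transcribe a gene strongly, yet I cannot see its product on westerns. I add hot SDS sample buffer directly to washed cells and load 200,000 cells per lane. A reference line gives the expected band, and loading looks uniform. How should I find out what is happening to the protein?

The usual first move is a proteasome inhibitor, but accumulation can go unseen if extraction is poor. Even 4% SDS can make low expression look absent, however uniform the loading.

Start by lysing duplicate pellets, reference included, in your buffer alone and with 300 mM NaCl. Treat them identically and compare equal cell equivalents on one membrane. If salt consistently reveals or strengthens the band, confirm it by knockdown and use that buffer for inhibitor work. Otherwise, keep your recipe. Only one protein, RGC-32, supports this approach so far, which is why you run both.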